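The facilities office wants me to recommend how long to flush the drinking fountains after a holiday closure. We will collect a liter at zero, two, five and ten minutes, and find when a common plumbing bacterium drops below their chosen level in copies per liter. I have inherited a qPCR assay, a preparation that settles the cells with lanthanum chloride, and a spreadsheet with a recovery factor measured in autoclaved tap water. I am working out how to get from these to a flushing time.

The natural first move is to process the bottles as written, apply the spreadsheet factor, and see where the curve crosses the line. But lanthanum can capture most cells in autoclaved tap water and give no enrichment in water straight from a pipe. I could then underestimate the counts severalfold or worse and recommend too short a flush.

The main fix is bicarbonate before the lanthanum. It probably supplies missing alkalinity, although that is unproven. Adjusting pH between 7 and 9 does not do the same job. My plan is as follows.

1. I will dissolve 1.68 g of sodium bicarbonate in each liter to reach 20 mM, and only then add 2 mL of 100 mM lanthanum chloride to reach 0.2 mM.
2. I will mix for 20 minutes, allow 60 minutes of settling, remove the upper 90% while saving an aliquot, and homogenize the remainder.
3. Because experience with this recipe is limited, I will first try it on spiked, unautoclaved fountain water, both stagnant and flushed, with replicates at 0, 10 and 20 mM bicarbonate. The spike must be our target organism, since capture varies by species.
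4. I will multiply concentration by volume to get the copies in each phase, then calculate efficiency as 100 × floc copies / (floc copies + supernatant copies). Around 10% is just the volume I kept, and above 60% is my goal. A negative phase leaves the answer undetermined, so I would repeat with 10⁶ to 10⁷ CFU per liter.
5. That ratio ignores extraction losses, so I will also measure overall recovery against a directly extracted spike, including near the office's threshold, where nondetects may be common.
6. If capture is poor, I will switch to membrane filtration. Otherwise I will divide the fountain results by the new recovery and recommend the earliest time after which they stay below the threshold.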